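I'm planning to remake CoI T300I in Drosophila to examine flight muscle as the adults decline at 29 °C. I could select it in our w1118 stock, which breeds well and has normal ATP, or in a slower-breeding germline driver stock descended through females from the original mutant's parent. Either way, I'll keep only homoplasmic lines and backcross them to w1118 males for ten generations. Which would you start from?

Most people would worry that the driver's chromosomes will confound the muscle work, but your ten backcrosses will replace nearly all of them.

Consider instead what those crosses leave in place. Whenever a mutation is rebuilt in a different lineage, it acquires new neighbours on its DNA molecule, and its effect may have depended on one of the old ones. Such a partner can be harmless alone, so no test of the donor's health will tell you whether it is there.

Your mutants will keep their founding mothers' mtDNA however often you cross them to males. Starting from w1118 will probably give you flies with the right mutation and healthy muscle, and you could end up doubting a sound report.

Take the driver stock. T300I is lethal at 29 °C when the mitochondrial subunit CoIII has leucine at residue 109, whereas proline, found in most stocks including the w1118 that has been checked, rescues it. Sequence the whole mitochondrial coding region of your own driver culture, compare it with the original, and require homoplasmic leucine. Cross driver females to males carrying the mitochondria-targeted restriction enzyme, and keep that lineage on the mother's side thereafter. Confirm both sites in the recovered lines, and backcross the unmutated donor alongside them as your control. Before booking microscope time, make sure that a small batch of mutant adults dies within five days at 29 °C.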